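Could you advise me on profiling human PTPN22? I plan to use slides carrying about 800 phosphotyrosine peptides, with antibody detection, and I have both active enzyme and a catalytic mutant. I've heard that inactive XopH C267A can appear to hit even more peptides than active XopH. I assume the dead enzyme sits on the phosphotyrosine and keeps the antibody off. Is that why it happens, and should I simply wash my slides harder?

That mutant is inactive in solution and may indeed give more array hits, though the excess could be a one-off, such as uneven staining between slides. The cause is unknown. Neither active XopH nor C267A hides the epitope, so your explanation doesn't hold there. It could apply to PTPN22, and controls will tell you whether harsher washing is worth trying.

Give two slides buffer, two active enzyme and two mutant, using 10 µg/mL protein for 2 hours. Score loss as 1 − (treated signal / buffer signal), with a single 70% threshold that also applies between buffer slides.

If buffer yields hits or paired slides disagree, address staining and normalization first. If mutant hits repeat, try 6 M followed by 3 M urea, 20 minutes each, before staining, and wash the buffer slides identically. Restored signal indicates masking, while lasting loss means checking your mutant stock for product formation in solution.

If only active PTPN22 gives hits, assay those candidates in solution by HPLC, alongside a known substrate and a random non-hit. Report those that form product as substrates.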